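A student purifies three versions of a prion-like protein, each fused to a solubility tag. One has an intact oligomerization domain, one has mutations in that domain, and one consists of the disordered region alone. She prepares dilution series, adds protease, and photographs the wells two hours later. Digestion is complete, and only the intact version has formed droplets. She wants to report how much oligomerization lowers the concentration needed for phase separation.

**1. What can she conclude about the two versions that stayed clear?**

She can say that no droplets had appeared by two hours and that their thresholds are undetermined. Weakly interacting constructs can stay clear for 10–12 hours after losing their tags, even at concentrations that eventually condense. Their thresholds may therefore fall inside the range she tested, so neither a lower bound nor a minimum fold change follows. A monomeric size-exclusion peak would not help, because protein can remain monodisperse during the delay.

**2. How should she obtain a fair comparison?**

Above all, she should score all three versions at the same late time, at least 12 hours after adding protease, with the slowest version setting the schedule. Her existing samples can be photographed again if they have remained sealed.

For a fresh experiment, she should concentrate the weak versions while they are still tagged and extend their series to 300 µM or more where feasible. She should add protease, seal the chambers immediately, and hold the temperature constant. Without a seal, overnight evaporation would raise the concentrations. Separate aliquots serve to verify cleavage, and any early photographs serve only to describe kinetics.

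**3. How does she know when to stop, and what should she report?**

The 12-hour guideline rests on one family of constructs and does not guarantee equilibrium. Slow nucleation is the likely, but unproven, cause of the delay. She should therefore look again at about 24 hours and continue if the lowest concentration with droplets is still falling. She must also check that the objects are round droplets rather than fibrils or aggregates.

For each version, she reports the interval between the highest clear concentration and the lowest with droplets, along with time, temperature and buffer. The threshold is called apparent unless she demonstrates equilibrium, for instance through a steady supernatant concentration that does not depend on total protein.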